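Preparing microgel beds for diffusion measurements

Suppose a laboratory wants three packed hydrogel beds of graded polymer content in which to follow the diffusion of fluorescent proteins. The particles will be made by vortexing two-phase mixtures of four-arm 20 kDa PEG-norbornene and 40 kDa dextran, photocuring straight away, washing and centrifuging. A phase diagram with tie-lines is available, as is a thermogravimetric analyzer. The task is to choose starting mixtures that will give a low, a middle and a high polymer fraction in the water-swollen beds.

Grade the beds by the PEG concentration of the whole mixture. With immediate curing, pellet polymer content rises linearly with this quantity. Choosing three different PEG-rich endpoints seems natural, but the pellets do not follow them. Different endpoints can yield similar beds, while mixtures sharing an endpoint can yield quite different ones. Expect roughly 1–2 wt% polymer, including the water between particles, and about half as much again when PEG is doubled.

1. Choose calibration mixtures inside the two-phase region, spanning 2.2–5.3 wt% PEG with about 22–39% dextran.

2. Prepare each in PBS with 5 mM LAP and a dithiol peptide at a thiol:norbornene ratio of 0.75. A different cross-linker or ratio calls for a new calibration.

3. Vortex at maximum for 1–2 minutes, or about 15 minutes for 39% dextran added as powder.

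4. Cure at 365 nm and 50 mW/cm² for 180 seconds, after the same short delay for every tube. At 3.5% PEG and 31% dextran, a 20-minute wait matters little, but 35 minutes raises content by about half, and an hour may leave hardly any pellet.

5. Wash the particles and swell them overnight in deionized water. Pack all batches alike, for example at 20,000 rcf for an hour, allow overnight recovery, and decant.

6. Run thermogravimetry on a weighed wet sample. Polymer content is the mass lost at about 350–425 °C divided by the wet mass.

7. Fit content = a + bP, where P is overall PEG. The concentration needed for a given bed is P = (target − a)/b.

Choose three targets within the calibrated range, calculate the overall PEG for each, and make the diffusion beds with the timing and packing used for calibration.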